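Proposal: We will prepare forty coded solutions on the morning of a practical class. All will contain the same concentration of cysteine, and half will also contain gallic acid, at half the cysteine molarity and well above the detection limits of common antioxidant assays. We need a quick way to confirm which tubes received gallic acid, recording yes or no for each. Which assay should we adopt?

Review: Two reductants will share a tube, and substances that interact during detection can give a signal unlike the sum of their own. FRAP has this weakness with thiols and phenols. Cysteine hardly responds by itself, but at your ratio it can roughly double the gallic acid reading, for reasons not yet established.

To mislead you, however, that increase would have to change an entry on your sheet. It occurs only in tubes containing gallic acid, which already belong under "yes". The others stay pale, so the groups simply move further apart.

Ordinary FRAP will do, without masking or correction. Read after six minutes at room temperature, and score each tube against a known example of each solution.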